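A quick look at bright fungal nuclei suggests that a GFP-tagged transcription factor is still plentiful. Much of it may already be gone. The tag withstands the proteases that destroy its partner and continues to fluoresce, so a blot is needed to tell intact protein from remnant.

Brightness also misleads in worms whose surface receptors are marked with a fluorescent antibody fragment. The fragment rides into the cell with the receptor, and probably gives much of its light from there. In each case, a signal persists beyond the circumstances that it was supposed to report.

**Worked case**

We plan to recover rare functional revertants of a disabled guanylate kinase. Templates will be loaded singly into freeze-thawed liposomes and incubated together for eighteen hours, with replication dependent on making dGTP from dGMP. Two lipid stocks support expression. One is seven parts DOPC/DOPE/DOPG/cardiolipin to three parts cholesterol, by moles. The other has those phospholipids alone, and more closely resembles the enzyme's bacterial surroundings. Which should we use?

The kinase corresponds to the protein under study, and its nucleotide product to the fluorescent marker. A nucleotide remains usable after leaving its maker, so replication might report activity in liposomes that have none. Unlike the two markers, it would have to pass between compartments, and the analogy cannot tell us whether a charged molecule will. In the phospholipid-only membrane it probably does, since inactive templates amplify when producers are nearby. Revertants would lose some of their lead over disabled genes.

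Start with the first stock. Cholesterol at 30 mol% packs the bilayer more tightly and, on modest evidence, about doubles the producers' advantage in an equal mixture. Some cross-feeding remains, so measure it in both stocks. Prepare active and disabled populations separately, and incubate replicates alone and combined 1:1 after the last thaw, with DNase outside. Premixing the DNA would confuse shared product with shared compartments. Compare the disabled template's amplification alone and in company by specific qPCR, and keep the cholesterol stock if it enriches better with adequate recovery.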